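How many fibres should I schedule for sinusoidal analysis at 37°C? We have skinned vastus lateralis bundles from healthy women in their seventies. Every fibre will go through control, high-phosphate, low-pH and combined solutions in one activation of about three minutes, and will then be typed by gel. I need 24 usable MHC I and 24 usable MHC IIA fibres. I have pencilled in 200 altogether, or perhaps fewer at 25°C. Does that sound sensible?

About 80 should do, and you can stay at 37°C. Fast fibres are known for deteriorating when warm, but that appears to be protocol-dependent. Cooling can also change your answer, because phosphate plus acidosis can slow MHC IIA kinetics at 25°C yet quicken them at 37°C.

What matters is preparation. Fix both ends with glutaraldehyde and put fresh T-clips on the fixed regions. Set sarcomere length to 2.65 µm, activate maximally at 15°C, relax and reset the length. Warm in relaxing solution over 1–2 minutes, use ATP-regenerating solutions, and oscillate by only 0.05% of fibre length. Reject fibres that fit poorly or lose over 10% of their tension.

You should then lose around 5% of either type. Even at 12%, you need only 24/0.88, or 28 per type. MHC I will probably be scarcer, at roughly 35%, which makes the total 28/0.35 = 80.

Those loss rates reflect a single experienced laboratory and may omit mounting breakages, so keep your own count. If exclusions run clearly above 12%, examine fixation and handling first.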